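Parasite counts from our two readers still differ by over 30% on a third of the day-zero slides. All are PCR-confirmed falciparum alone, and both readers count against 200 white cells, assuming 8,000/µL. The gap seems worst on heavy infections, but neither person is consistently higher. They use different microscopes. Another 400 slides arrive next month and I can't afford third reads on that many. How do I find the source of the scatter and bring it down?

My best bet is that the heavy infections are too crowded to count reliably on thick films. At 100,000/µL, reaching 200 white cells means tallying 2,500 parasites. Sampling alone should give typical differences of around 10% at high density, and the assumed 8,000/µL cancels out between readers.

Take 20 discordant slides and ten agreeing ones, recode them, and work through these in order.

1. Test for crowding by having both readers count the heavy infections on thin films. If agreement improves, switch whenever there are over about 100 parasites per thick film field, roughly 80,000/µL. Count infected cells among about 5,000 red cells, and multiply that fraction by the patient's red cell count, or an assumed 5 million/µL.

2. Check the raw tallies for early stopping. If anyone stops at 500 parasites, the result may rest on only 40 white cells, which adds considerable scatter. Give both readers the same stopping rule, and have them finish the last field.

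3. Test field selection by having both count identical fields, using phone photographs if necessary. Agreement here, but not on independent reads, implicates uneven films. Use a fixed track across several well-stained areas. Disagreement on identical fields calls for a joint session on what counts as a parasite or white cell.

4. Swap microscopes for ten slides. Optics are less likely without a consistent bias, but clean and service either instrument if repeat counts are worse on it.

Before the 400 arrive, try the revised method on 30 other slides, aiming for no more than about three exceeding your limit. Plot the reader ratio against mean density on log scales to see where scatter remains.

Then average agreeing pairs and reserve third reads for failures. If your protocol allows, adopt the WHO efficacy study threshold of over 50% disagreement beforehand. If you have no thin films, use an eyepiece grid to count crowded fields square by square.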